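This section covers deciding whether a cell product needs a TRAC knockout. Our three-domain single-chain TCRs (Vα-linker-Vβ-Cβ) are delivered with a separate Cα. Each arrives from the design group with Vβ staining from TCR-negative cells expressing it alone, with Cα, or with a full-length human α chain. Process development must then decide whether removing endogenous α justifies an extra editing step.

Most people would order the knockout whenever α raises staining. However, nearly any α rescues these constructs when it lacks another partner.

1. Repeat with a nonparental, full-length β from another Vβ family, because competition can lower rescue severalfold. Test parental and several unrelated human α chains, since their strengths differ.
2. Subtract scTCR-only Vβ fluorescence, then divide the α-plus-β signal by the Cα signal. Compare replicates, because this unvalidated index has no cutoff.
3. Measure multimer binding with α and Cα, with and without β, to see whether intended binding survives.
4. Make a CDR3α point mutant that expresses with Cα but cannot bind. Add parental α, because restored binding distinguishes Vα replacement from Cα borrowing.
5. Repeat that comparison in primary T cells, since cell lines can miss residual replacement. Test processed antigen alongside titrated peptide, because saturation inflates responses.
6. If mispairing persists, try a disulfide between Vα and the linker's C-terminal end before committing to editing, since it can reduce replacement.

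Evidence is sparse, so these steps cannot establish clinical safety.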